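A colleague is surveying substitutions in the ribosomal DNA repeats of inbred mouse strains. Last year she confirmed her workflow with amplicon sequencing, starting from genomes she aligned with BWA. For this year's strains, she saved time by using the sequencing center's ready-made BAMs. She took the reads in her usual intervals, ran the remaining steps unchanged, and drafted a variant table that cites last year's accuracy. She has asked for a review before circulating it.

Last year's accuracy does not cover this table, because the upstream alignment changed. That alignment apportions reads between the repeat and similar fragments elsewhere, and realignment to one unit cannot reverse its omissions or wrong inclusions. She should name-group the complete BAMs, export paired FASTQ, and remap everything to the whole genome with last year's BWA version, options, and reference before extracting again. The effect is known from limited human LPA data, so its size in mice is uncertain. Matching calls from several strains processed both ways would justify keeping the center's files.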